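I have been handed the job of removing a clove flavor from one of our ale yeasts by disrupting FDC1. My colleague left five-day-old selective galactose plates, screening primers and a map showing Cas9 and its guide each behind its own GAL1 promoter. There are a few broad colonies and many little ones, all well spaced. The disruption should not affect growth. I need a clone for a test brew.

My instinct is to grab the broad colonies, but those two GAL1 promoters can recombine. That probably leaves cells with the marker and broken editing machinery, so they grow fast and mostly stay unedited. Cells doing the cutting and repair lag behind, however harmless the disruption is. I will therefore pick the little colonies, run PCR from outside the donor arms and sequence clean positives. I do not know how strong the pattern is in ale yeast, so I will genotype several broad ones alongside them.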